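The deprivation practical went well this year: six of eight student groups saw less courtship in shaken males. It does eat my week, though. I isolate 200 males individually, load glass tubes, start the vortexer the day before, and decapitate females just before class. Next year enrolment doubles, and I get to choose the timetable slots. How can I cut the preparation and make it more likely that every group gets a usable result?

Ask for slots about four hours after the flies' lights-on, and shake for the preceding 16 hours, from lights-off until half an hour before testing. Males shaken for just the 12-hour night can court almost normally at lights-on, whereas continuing into the morning gives a much stronger deficit. This may vary with stock, so try it once against your current schedule. Put sessions on consecutive days so one round of collections covers both. If you get other slots, shift the incubator's light cycle at least five days ahead.

To cut the work:

- Drop the glass tubes unless you record sleep. Collect males straight into ventilated 2 ml tubes with food, then age and shake them in the same racks. Batch-fill these the week before and refrigerate them sealed.
- Run the vortexer from a programmable timer, keeping your current strength and shaking for about 15 seconds per minute in total.
- Have students or demonstrators decapitate females at the start of class, allowing 20 minutes for recovery.

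Housing males ten to a vial would save even more, but it can lower courtship and change the shaking they experience, so pilot it first.

Six of eight is about what small samples give with a real effect. To improve on it, have each group film six shaken and six control males, then swap coded videos so everyone scores at least twelve of each. Sixteen groups would still need only about 200 males, plus spares. Make the pooled class data the main result, and keep this year's videos, if you have any, for groups whose flies refuse to perform.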